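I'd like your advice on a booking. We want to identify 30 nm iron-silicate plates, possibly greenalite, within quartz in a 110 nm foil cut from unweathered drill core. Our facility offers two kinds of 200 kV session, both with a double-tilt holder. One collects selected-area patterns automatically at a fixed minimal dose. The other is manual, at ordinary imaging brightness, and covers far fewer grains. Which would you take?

Weathering would be many people's first concern with a ferrous silicate, but your fresh core answers that. I would look instead at how little of the sampled material is your target. When a crystalline matrix fills most of the beam path, its reflections overwhelm those of an inclusion, and successive scattering by the two adds spots that subtraction leaves behind. The automatic session would carefully preserve 80 nm of quartz in line with each plate, giving you many patterns with misleading spacings.

Take the manual session. Experience with foils like yours is that the beam destroys quartz's crystallinity sooner than greenalite's, though there is no established explanation or threshold dose.

Calibrate on fresh quartz and photograph the textures first, since the change is permanent. Starting with a plate you can spare, save a pattern and then illuminate all the quartz in the selected area. Check the diffraction periodically, and tighten the beam slowly if nothing happens, stopping short of full focus. Once the quartz spots have dissolved into a halo near 4 Å, confirm that the plate's spots are where they were. Tilt it edge-on, irradiating again if crystalline quartz enters, and record the pattern for indexing. Call it greenalite only with the roughly 23 Å superlattice as well as the 7.2 Å basal spacing.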